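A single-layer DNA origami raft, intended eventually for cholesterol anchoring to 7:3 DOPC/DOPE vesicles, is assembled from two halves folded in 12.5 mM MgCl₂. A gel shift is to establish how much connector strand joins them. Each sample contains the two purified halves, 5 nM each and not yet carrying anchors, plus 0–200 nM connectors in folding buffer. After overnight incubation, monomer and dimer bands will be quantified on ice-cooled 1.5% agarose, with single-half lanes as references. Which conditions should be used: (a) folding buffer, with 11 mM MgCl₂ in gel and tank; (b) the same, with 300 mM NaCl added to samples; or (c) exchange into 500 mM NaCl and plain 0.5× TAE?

The halves were folded in 12.5 mM MgCl₂, and the gel needs only to preserve them and their connector-mediated joints long enough to separate monomer from dimer. Folding buffer during incubation, followed by 11 mM MgCl₂ in gel and tank, keeps the ionic environment nearly constant. Magnesium-containing buffer increases heating during electrophoresis, but the ice cooling addresses that.

The case for sodium comes from the eventual application. Cholesterol-bearing origami can aggregate, and divalent ions can promote adsorption of DNA to zwitterionic membranes, so salt composition may matter when anchors and vesicles are introduced. These samples contain neither. Adding 300 mM NaCl, as in (b), would therefore solve no present problem, while introducing competition with magnesium and a conductivity mismatch between sample and gel that could distort bands. Option (c) adds a buffer exchange, with losses that could disturb the 5 nM concentrations. It then runs the structures out of their supporting salt into a low-ionic-strength buffer containing EDTA, where deformation or dissociation could be mistaken for poor joining.

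Magnesium could encourage the halves to associate through blunt-end stacking, but the zero-connector sample measures that background, and the single-half lanes reveal self-association. At high connector concentrations, separate copies might occupy the sites on both halves and prevent bridging. The series extends to a fortyfold excess, so any such decline within the working range would appear as part of the result. Free connectors are much smaller than either half and will run well ahead of the bands being quantified. The flexibility of a single-layer sheet may broaden those bands somewhat, but a doubling of mass should still be resolved on 1.5% agarose, with the reference lanes identifying the monomers.

Nothing in this measurement calls for leaving the conditions in which the halves are already known to fold. Use (a), with samples in folding buffer and 11 mM MgCl₂ in both gel and tank.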